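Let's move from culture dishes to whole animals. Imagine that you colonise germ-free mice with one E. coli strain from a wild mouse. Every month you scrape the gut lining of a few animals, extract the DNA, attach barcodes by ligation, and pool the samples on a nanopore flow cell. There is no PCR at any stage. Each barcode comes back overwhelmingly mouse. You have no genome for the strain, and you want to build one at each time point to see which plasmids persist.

Most of you would subtract the mouse reads and assemble the rest. But what does a failure to align tell you? It tells you only that the aligner found no match. Mouse repeats end up in that pile, probably alongside bad reads. You overestimate your bacterial depth, your contigs tangle, and you may spend months tracking a plasmid that is really mouse satellite DNA.

So ask each read for proof of origin. E. coli has Dam, which methylates adenine within a short motif, and mice don't. The pore senses that mark, and you can call it with no bacterial reference. Don't substitute Dcm, because basecalling errors make its cytosine calls less dependable.

First, basecall with the right 6-methyladenine model for your flow cell, and hold on to the MM and ML tags. Exporting FASTQ usually strips them. Second, align to the best mouse genome you can get, mitochondria too. Whatever aligns is your negative control. Third, scan the other reads for Dam motifs, expecting one every 256 bases or so. Fourth, count the sites with probabilities above 0.8, and divide by that count plus the number below 0.2. Fifth, draw histograms of this fraction for mouse and leftover reads. Put your threshold in the dip beneath the methylated peak, excluding nearly all the controls. Three confident sites with at least half methylated is an opening guess. Sixth, work out depth for each barcode as surviving bases over genome size, subsample now if you must, and assemble.

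You want a clean graph, a dam gene, and methylated plasmids with no resemblance to mouse repeats. If a plasmid vanishes, search the discards and run PCR, since it may simply have too few sites.

This approach rests on little evidence, gathered with older pores, and modern data may benefit less. Test it by assembling the entire leftover pile and a size-matched random draw as well. And remember that amplification erases the mark, Dam-negative bacteria never had it, and a second Dam-positive species would come through alongside yours.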